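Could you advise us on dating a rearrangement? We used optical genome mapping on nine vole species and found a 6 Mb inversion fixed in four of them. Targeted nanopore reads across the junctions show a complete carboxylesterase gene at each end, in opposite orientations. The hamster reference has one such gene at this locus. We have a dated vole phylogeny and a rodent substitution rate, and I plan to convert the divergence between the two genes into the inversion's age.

Take the age from your optical maps and phylogeny first. The inversion arose after the four carriers split from their nearest noncarriers and before their own last common ancestor, although ancestral polymorphism could make it older.

Your calculation assumes that repair of staggered breaks created the second gene during the inversion. A break between older tandem copies also leaves one at each end, facing opposite ways, and is too common to dismiss for needing an extra event. The hamster cannot settle this, because the gene could have duplicated after its lineage split off.

Align both junctions with an uninverted vole. Shared intergenic DNA and truncated genes would favor a simultaneous origin, whereas your complete genes suggest an earlier duplication. Build a gene tree and look for adjacent copies in the closest noncarrier.

Then calculate T = K/(2r), using corrected synonymous divergence K and the per-lineage neutral rate r. Adopt T only if the structure supports staggered breaks and it fits the species interval. Otherwise, call it an approximate maximum, provided gene conversion has not continued since the inversion.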